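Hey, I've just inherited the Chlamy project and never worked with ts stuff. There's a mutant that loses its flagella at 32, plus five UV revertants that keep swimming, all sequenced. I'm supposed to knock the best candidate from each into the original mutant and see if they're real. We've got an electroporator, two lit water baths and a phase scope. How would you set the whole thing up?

I'd establish the assay first. Run wild type, mutant and revertants at 21 and 32°C with matched light, checking both baths with one thermometer. Fix samples in Lugol's at 0, 2, 4, 8 and 24 hours, and score 200 cells for flagella.

Prioritize changes within the original gene. UV leaves many passengers, so backcross the others and check cosegregation if they mate.

Electroporate autolysin-treated mutant cells with Cas9 RNP, an oligo donor carrying the variant and a silent PAM change, and a resistance marker. Recover at 21°C and screen a few hundred colonies by PCR. Sequence both the edit and the ts allele.

Assay two or three independent clones alongside silent-change-only controls. Keeping flagella at 32°C confirms suppression. A real suppressor might fail there without the revertant's other variants, so retest negatives in half degree steps down to where controls start keeping flagella. If they still match the controls, try that revertant's next candidate.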